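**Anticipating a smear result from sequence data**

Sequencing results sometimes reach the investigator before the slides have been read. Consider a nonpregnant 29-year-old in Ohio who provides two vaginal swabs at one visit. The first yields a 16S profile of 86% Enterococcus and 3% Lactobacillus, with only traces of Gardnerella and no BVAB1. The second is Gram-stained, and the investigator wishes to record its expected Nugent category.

Adding up morphotype points gives 4–6, which is probably one category too high. Communities dominated by Enterococcus or Staphylococcus most often score 0–3. A small Lactobacillus read fraction need not mean that rods are missing from the slide, although the cause of the mismatch is untested.

Assign the profile to a reference subtype, here VALENCIA's IV-C2, and predict from that subtype's paired smears. Record 0–3 as likeliest, without inferring Lactobacillus dominance or health. Evidence for these rare subtypes is limited and higher scores occur, so confirm with a blinded reading.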